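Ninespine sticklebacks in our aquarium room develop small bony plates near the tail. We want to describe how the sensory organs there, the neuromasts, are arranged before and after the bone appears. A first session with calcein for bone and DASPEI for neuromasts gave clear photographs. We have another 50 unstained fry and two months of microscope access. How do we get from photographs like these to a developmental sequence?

Start with how a count arises.

1. A neuromast is recorded only if it exists and takes up enough dye. Ignoring false spots, the expected count is C = N(s) × p(s, k). Here N is the true number at stage s, and p is the chance of detection after k earlier DASPEI exposures.

2. In a fish stained weekly, s and k rise together. Repeated DASPEI is reported to label stickleback neuromasts unreliably, so p may fall while N grows. If N doubled and p halved, the photographs would show no gain.

3. The counts cannot separate those factors. A vanished spot could reflect development or failed staining, and a missed new organ would seem to arise late. Clear first photographs tell you only about k = 0.

4. Holding k at zero gives C = N(s) × p(s, 0). Detection may still be imperfect, but staining history has dropped out. Every neuromast observation therefore needs a fresh fish.

5. Calcein can be repeated weekly for about two months, so plates can still be followed in individuals. House ten fry separately and give them only 0.2% calcein for 10 minutes each week, washing twice before imaging under light anaesthesia.

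6. Relating the two structures requires seeing both in one animal. Sample the other 40 at about five per week, paced by the first group. Give calcein, wait one or two days, apply 0.025% DASPEI for 15 minutes, then rinse, image and retire them.

7. Size at plate onset varies, so order these fish by plate count. Tabulate plate presence against neuromast position for each segment. This yields a sequence inferred across fish, without establishing cause.

The decline in p is unquantified, findings differ between laboratories, and it may not apply to ninespines. Test it by restaining extra fish for the full two months alongside stage-matched siblings receiving their first exposure.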